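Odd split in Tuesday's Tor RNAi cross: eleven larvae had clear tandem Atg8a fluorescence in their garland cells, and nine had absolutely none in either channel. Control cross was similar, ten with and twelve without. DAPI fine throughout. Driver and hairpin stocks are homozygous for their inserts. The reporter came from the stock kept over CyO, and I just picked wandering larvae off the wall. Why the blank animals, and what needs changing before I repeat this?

The blank larvae almost certainly inherited CyO instead of the reporter. A reporter/CyO parent passes the insert to half its offspring, and your 21 fluorescent to 21 blank fits that exactly. Curly wings only show in adults, so you couldn't have told them apart on the wall. The same split in controls, with good DAPI, argues against Tor knockdown or fixation being responsible.

The easiest fix is to sort live larvae under a fluorescence dissecting scope, if the reporter is visible through the cuticle, and set up twice as many crosses. For a lasting solution, rebalance over a balancer you can score in larvae, such as a Tubby-marked or GFP-marked CyO, and pick larvae lacking the marker. That is also safer because choosing by reporter brightness can bias against dim cells. If the stock produces healthy, fertile straight-winged flies, you can use those homozygotes as parents instead.

For confirmation, let the remaining siblings eclose. About half should be Curly.

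Tuesday's fluorescent animals are still usable, giving you eleven knockdowns and ten controls. Exclude the blanks as lacking the reporter, and don't score them as zeros.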